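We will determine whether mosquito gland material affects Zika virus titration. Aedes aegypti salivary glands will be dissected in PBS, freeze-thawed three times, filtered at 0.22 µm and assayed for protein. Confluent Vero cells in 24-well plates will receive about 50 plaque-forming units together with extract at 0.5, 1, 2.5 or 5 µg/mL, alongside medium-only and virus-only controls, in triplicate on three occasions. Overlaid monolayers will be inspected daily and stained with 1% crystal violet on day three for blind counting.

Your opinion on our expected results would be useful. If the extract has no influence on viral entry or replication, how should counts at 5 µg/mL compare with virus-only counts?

Let's start with what a plaque needs: an infectious particle reaching a cell, several rounds of local spread, and a healthy monolayer against which we can see the hole. We have assumed that entry and replication are unchanged, so we are looking for some other way the extract could alter the count.

Could it damage the monolayer? Gland extract contains active enzymes and cell contents, and we have no extract-only well. To distort the count, it would have to strip patches of cells or thin the sheet enough to hide plaques. But 5 µg/mL is very little protein, roughly a few mosquitoes' glands per millilitre, prepared in PBS without detergent and filtered to remove bacteria and debris. Confluent Vero cells should tolerate that, and our daily inspection would reveal gross damage. An extract-only well at the top dose is a cheap confirmation, though we would expect it to look intact.

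Next, can we count accurately on day three? Zika plaques can still be small then, depending on strain and overlay, while 50 plaques in a 24-well plate can merge if left to grow. Either would lower the count, but with the same replication rate, both sets of wells should lose the same fraction. That affects the absolute titre and would only spoil our comparison if the virus-only plaques were themselves unreadable.

So we expect counts at 5 µg/mL to match the virus-only counts, at about 50 plaques per well if the input titre was established under the same conditions. The ratio should be close to one, with similar plaque sizes and no trend across doses. Sampling alone gives a standard deviation of roughly seven plaques, so individual wells in the 40s and 50s would be ordinary agreement. The medium-only wells should have none.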